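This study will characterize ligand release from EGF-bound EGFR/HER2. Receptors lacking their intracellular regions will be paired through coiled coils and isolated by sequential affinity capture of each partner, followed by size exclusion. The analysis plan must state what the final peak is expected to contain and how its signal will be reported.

Solution composition will be measured before any rate is assigned. A mixture is anticipated, since EGFR homodimers can form around half the cryo-EM dimer particles after such purification. HER2 depletion against blank resin, with blotting and sizing of unbound EGFR, will test for other species. Quantitative mass spectrometry will supply the EGFR:HER2 molar ratio, R. For a pool of just two independently contributing dimers, the heterodimer fraction is f = 2/(R + 1). Using a matched homodimer assay and rates per dimer, we will report [k_obs − (1 − f) × k_homo]/f.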